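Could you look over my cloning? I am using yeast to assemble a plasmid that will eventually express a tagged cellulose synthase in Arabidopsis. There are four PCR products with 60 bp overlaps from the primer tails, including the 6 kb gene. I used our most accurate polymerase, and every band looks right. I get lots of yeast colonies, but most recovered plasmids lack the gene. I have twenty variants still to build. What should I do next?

Your long product may have incomplete overlaps, a loss too small for gels to resolve. Re-amplify each purified, diluted fragment using 20-base primers matching its outermost bases, since your tailed primers would repair the defect. Include a water blank and, if possible, a correct plasmid. If that plasmid amplifies but a fragment does not, remake the fragment from its original template with another polymerase, perhaps PrimeSTAR GXL, and retest. Accept slightly lower fidelity and sequence the finished constructs. The evidence is thin, so confirm that more clones now contain the gene.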